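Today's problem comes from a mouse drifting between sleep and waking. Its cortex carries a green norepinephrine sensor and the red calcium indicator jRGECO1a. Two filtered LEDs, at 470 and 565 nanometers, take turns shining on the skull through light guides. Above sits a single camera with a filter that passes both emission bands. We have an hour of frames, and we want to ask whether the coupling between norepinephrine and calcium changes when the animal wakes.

What makes a frame red? Here it is only the choice of LED, because the camera accepts both colors all the time. The indicator spectra tell you that yellow light hardly excites a green sensor. But this LED makes its yellow with a phosphor, and it also gives off violet near 425 nanometers. A narrow bandpass blocks over a limited range and may let that through. Your calcium frames then contain green fluorescence, which shrinks their ΔF/F and can exaggerate coupling at zero lag.

First, lay the full spectrum of each LED over its filter's transmission curve. Remember that a bare light guide has no dichroic to catch strays.

Second, and this matters most, put a 450-nanometer longpass in the 565 excitation path. There is no established size for this leak, so look at a green-only specimen with and without the filter. If you lose more than normal transmission explains, record that hour again. You can omit the longpass with lasers, verified violet blocking or red-only detection.

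Third, image purified green protein, red protein and buffer at several powers and exposures. Energy is power times exposure, and R is off-peak energy divided by on-peak energy. For each protein at each R, subtract the blank and plot off-peak against on-peak fluorescence. The slope is C. Read it off at your settings.

Fourth, compare directions. Green into red should now be tiny. Expect several percent of the red to remain in the blue-lit frames, because blue excites jRGECO1a itself.

Fifth, before ΔF/F, compute F470 minus C(red) times F565. That adds noise and neglects hemoglobin absorption, so skip it if the contamination is slight.

Finally, vary C and inspect the cross-correlation. A negative notch at zero lag suggests you removed too much. Don't aim for zero correlation, since real signals covary. Settle doubts with a sensor that cannot respond to norepinephrine.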